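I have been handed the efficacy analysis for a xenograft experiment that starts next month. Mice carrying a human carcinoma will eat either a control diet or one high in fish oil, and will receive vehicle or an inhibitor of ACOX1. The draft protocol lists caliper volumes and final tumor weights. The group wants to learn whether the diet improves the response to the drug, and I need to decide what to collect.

I should prespecify viable cancer burden, measured by histology, as the primary endpoint. This combination can deplete cancer cells without visible shrinkage, seemingly because fluid, necrosis and maybe stroma fill the gap. If that happens on just one diet, size could hide the very interaction we want. I will keep calipers for randomization, growth curves and humane limits.

What does that require at necropsy? Every arm must come down after the same treatment duration, however the curves look. I will photograph and weigh each tumor, halve it, drain it in a standard way and weigh it again, logging the loss as fluid. Then I will gently fix and paraffin-embed full cross-sections and cut three or more evenly spaced levels. Each needs pan-keratin, vimentin and a nuclear stain, with neighboring H&E to show necrosis.

The choice that matters most is what gets imaged. I would naturally drift toward attractive fields, which is where the cancer survived. So I will scan everything, code the files and lock the thresholds. Dead material can hold keratin, so a positive cell qualifies only if its nucleus is intact and it lies outside necrosis. I will mask skin and tally vimentin-positive, keratin-negative stroma separately.

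My viable fraction is qualifying cell area over all tissue area, with necrosis and stroma left in and tears and emptied cavities taken out. Multiplying by drained weight gives one burden per mouse, and I will report both factors. I will compare drug against vehicle on each diet and test the diet-by-drug interaction on log burden.

I also need manual annotations in every arm to verify the software, and a record of tissue loss by group, since crumbling specimens may be my best responders. The evidence is slim and the size of the bias unknown. If volume and burden disagree, I will check whether fluid, necrosis or stroma accounts for it.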